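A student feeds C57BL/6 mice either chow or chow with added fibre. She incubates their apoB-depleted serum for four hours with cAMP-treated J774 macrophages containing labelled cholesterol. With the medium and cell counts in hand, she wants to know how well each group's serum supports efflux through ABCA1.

Rerun each serum with and without cAMP, and subtract untreated from treated efflux after blank correction.

**1. What difference should she expect?** She should expect about 1 percentage point (range 0-2) from a total of 10-12%. Evidence for this is limited, so her own paired wells take precedence.

**2. Why not credit the total to ABCA1?** ABCA1 contributes substantially with human serum, but mouse serum collects cholesterol mainly by other routes. Human expectations can overstate its share severalfold.

**3. Would matching totals settle her question?** No. So small a component could halve while barely moving the total.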